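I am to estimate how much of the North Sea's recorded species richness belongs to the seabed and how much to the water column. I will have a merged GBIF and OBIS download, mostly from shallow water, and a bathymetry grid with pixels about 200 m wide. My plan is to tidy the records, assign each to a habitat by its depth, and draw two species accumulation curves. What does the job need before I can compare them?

In pooled records from northern European seas, about half of those with a depth lie deeper than the seafloor in their pixel. If I tidy those away, both curves will rest on a heavily altered dataset. A 500 m contour check won't warn me, because it rejects very few.

Results differ between labs, so I need my own figure. I'll draw a random sample of records with a depth and count known bottom dwellers and other taxa before and after the pixel comparison. A large fall in either group means this is more than tidying.

For the full run, I'll first exclude records reported deeper than 500 m but positioned on the contour's shallow side. Then I'll compare the remaining depths with their pixels, allowing for reported accuracy, and label each planktonic, benthic or below the seafloor. A mismatch can't tell me whether depth, position or grid is at fault, so that last group stays in the file, flagged.

I'll build the curves from the first two groups and print each check's loss separately beside them.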